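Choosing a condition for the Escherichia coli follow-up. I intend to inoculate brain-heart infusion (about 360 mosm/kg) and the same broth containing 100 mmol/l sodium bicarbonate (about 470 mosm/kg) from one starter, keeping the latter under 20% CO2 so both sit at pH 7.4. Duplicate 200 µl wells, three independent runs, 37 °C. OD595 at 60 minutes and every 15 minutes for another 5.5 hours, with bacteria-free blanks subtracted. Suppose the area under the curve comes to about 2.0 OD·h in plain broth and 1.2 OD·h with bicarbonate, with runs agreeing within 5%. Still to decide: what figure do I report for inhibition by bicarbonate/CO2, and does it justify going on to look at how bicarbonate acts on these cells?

Optical density works as a growth measure when cells stay dispersed and scatter light consistently, and E. coli in clear broth generally meets those conditions. Bicarbonate could alter cell size or cause some haze, but your blanks cover haze in the medium, and a size change would have to be substantial to erase 40% of the signal.

The more obvious concern is the extra 110 mosm/kg. To explain your result, it would have to slow growth markedly, yet 470 mosm/kg is mild for E. coli, especially in a rich broth supplying osmoprotectants. I would expect roughly a few percent from that. As for pH, 100 mmol/l bicarbonate under 20% CO2 calculates to about 7.4–7.5, provided the gas is maintained during reading. Plain broth is more likely to acidify as cells grow, which would tend to narrow the gap.

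Report about 40% inhibition (1 − 1.2/2.0), described as the reduction in area under the OD595 curve from 1 to 6.5 hours with bicarbonate/CO2 at a starting pH of 7.4. That is well beyond your 5% scatter and justifies the mechanistic work. In that follow-up, include roughly 60 mmol/l added NaCl as an osmotic match, and examine dissolved CO2 as well as bicarbonate, since this condition raises both.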